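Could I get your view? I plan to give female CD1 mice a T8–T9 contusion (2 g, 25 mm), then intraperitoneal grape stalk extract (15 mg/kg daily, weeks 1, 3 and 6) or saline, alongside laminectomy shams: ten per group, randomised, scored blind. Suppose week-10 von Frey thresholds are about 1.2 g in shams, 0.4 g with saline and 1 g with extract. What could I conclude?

The fall from 1.2 g to 0.4 g indicates mechanical hypersensitivity after contusion, and 1 g represents recovery of roughly three quarters of that difference.

Hind-limb weakness could distort a test that depends on paw withdrawal. However, this is a relatively mild contusion, after which mice should support their weight by week 10. Weakness would also tend to raise thresholds, whereas the saline animals respond to lighter forces than shams. To mimic benefit, the extract would have to leave mice substantially weaker than saline does, which is unlikely and would be evident on routine locomotor scoring. Sedation or acute analgesia is similarly implausible about four weeks after the last dose.

Provided the group difference is statistically supported, the reasonable conclusion is that intermittent extract treatment produces a lasting, substantial reduction in injury-induced mechanical hypersensitivity in female CD1 mice, bringing thresholds close to sham values. These readings alone do not establish complete normalisation or relief of spontaneous pain, nor whether the benefit comes from tissue sparing or reduced sensitisation.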